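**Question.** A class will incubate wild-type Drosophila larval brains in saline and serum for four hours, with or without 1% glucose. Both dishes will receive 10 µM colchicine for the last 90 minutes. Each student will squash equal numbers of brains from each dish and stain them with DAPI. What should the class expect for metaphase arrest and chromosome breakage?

**Model answer.** Differences in squashing skill will not favour either dish, since everyone prepares both. A subtler issue is that the variable being tested is present while the preparative drug acts. If it alters sensitivity to that drug, matched handling produces mismatched samples.

Glucose does this in brains lacking normal pyridoxal kinase, where about 40% of mitotic cells retain spindles. Those brains benefit from 1.7 mM tyrosine, which roughly halves resistance while leaving breakage apparently unchanged. Pyridoxal phosphate is unsuitable there because it also prevents breaks.

That resistance requires the mutation as well as the sugar, and these larvae are wild type. The class should use the ordinary colchicine treatment and expect spindles to disappear in both dishes. Breakage should stay near 0.5 aberrations per 100 cells, with or without glucose.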